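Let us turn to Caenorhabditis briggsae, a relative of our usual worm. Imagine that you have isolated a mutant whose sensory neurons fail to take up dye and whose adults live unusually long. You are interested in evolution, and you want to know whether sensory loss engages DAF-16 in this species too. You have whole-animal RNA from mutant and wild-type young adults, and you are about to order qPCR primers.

Most of you would order the counterparts of sod-3 and mtl-1, and stop if nothing rose. But that test would mislead you even in C. elegans. Young adults of the cilia mutant daf-10 induce neither gene, yet their long life largely requires daf-16. Their signature consists mainly of genes that DAF-16 turns down, typically by two- to fivefold. We do not know why.

So begin with repressed targets. Look for counterparts of dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5, checking orthology carefully. Treat them as candidates, because the evidence comes mostly from one C. elegans allele at one age and may not transfer.

Next, add sodh-1 as a tentative induced marker. Keep the standard reporters, ideally with a daf-2 positive control, but do not demand that they rise.

Run at least three biological replicates with several reference genes. Calculate −ΔΔCt, your log2 fold change, and take one average for each direction. If the repressed genes fall together, activation remains plausible however flat the others look.

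You may object that these genes also answer to bacteria and DAF-12. They can, but throw them out and you may have nothing left to see. Feed every strain identically and let genetics assign the cause. Cross your mutation into daf-16 and daf-12 nulls, and compare each double with its single null. To credit DAF-16, you need a smaller change in its absence and a significant interaction in a two-way ANOVA on ΔCt.

Because your mutant is new, profile it genome-wide as well. Run hypergeometric tests separately on raised and lowered genes against several DAF-16 lists, and against DAF-12 and pathogen-response lists. With n changed genes and K targets among N measured orthologs, chance gives an overlap of nK/N. Confirm new markers by qRT-PCR, remembering that whole animals can conceal induction in one tissue.

Finally, ask whether removing each factor abolishes the extra lifespan. A factor can alter transcripts without being needed for longevity, as DAF-12 does in daf-10 worms.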